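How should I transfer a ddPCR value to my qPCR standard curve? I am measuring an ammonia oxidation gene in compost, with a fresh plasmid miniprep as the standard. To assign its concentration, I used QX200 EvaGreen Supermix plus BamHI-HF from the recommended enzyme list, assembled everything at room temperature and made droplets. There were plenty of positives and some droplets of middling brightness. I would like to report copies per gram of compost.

Before transferring that value, find out whether the plasmid was actually cut. Despite the recommendation, BamHI-HF may leave it mostly supercoiled in that mix at room temperature. Supercoiled DNA can amplify poorly, which could explain your middling droplets. If the standard is undercounted, every compost result will be low by the same factor.

Check that the site lies outside your amplicon. Then make two 22 µL tubes, each with 1× supermix, 5.5 U of BamHI-HF and roughly 140 ng of plasmid. Give one 15 minutes on the bench and the other 15 minutes at 37 °C. Load them on agarose next to untreated plasmid and a conventional buffer digest. With a single site, the fast supercoiled band should give way to a full-length linear band.

You will probably need the warm incubation before making droplets, although this behavior is not widely documented, so let your gel decide. If neither tube works, digest separately and dilute into the mix. Remeasure a fresh dilution, make sure warming adds no positives to your blanks, and put that new value on the curve.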